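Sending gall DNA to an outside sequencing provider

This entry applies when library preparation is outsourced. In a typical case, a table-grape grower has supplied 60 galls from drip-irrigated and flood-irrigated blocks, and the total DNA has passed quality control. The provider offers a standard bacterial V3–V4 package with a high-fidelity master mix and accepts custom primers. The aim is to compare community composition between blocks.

What can go wrong: The standard package will return mainly grapevine chloroplast sequences. A reverse primer with one chloroplast mismatch at its 3′ terminus can prevent nearly all of them, with no blocker needed. However, high-fidelity mixes proofread, so expect an unprotected primer to lose its mismatch and its benefit.

What to request:

1. Select the terminal base from an alignment of bacterial and host organelle genes.
2. Insist from the outset on either a phosphorothioate bond between the terminal and penultimate bases or non-proofreading Taq. Get the enzyme's name in writing.
3. Confirm in a database that the taxa you need match the last five bases exactly. This design is unsuitable for Cyanobacteria.
4. Commission a small pilot with standard and custom primers, reporting chloroplast, mitochondria and bacteria separately. Outcomes differ by laboratory, and an unexplained exception to the editing problem in galls should not be relied on.

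When to proceed: Release the full batch only when pilot chloroplast reads are nearly gone. You may then plan provisionally on 30–90% bacterial reads and a mostly mitochondrial remainder. Buy depth according to the lowest pilot fraction.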